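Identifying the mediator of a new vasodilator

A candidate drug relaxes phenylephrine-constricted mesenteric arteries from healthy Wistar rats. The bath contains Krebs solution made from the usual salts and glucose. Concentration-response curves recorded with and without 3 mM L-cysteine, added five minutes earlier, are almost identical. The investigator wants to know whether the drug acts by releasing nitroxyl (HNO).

This result is inconclusive. Without a metal chelator, even freshly added 3 mM cysteine can fail to inhibit a known HNO donor in these arteries. EDTA restores the inhibition. Repeat with about 26 µM EDTA throughout, testing the drug and the HNO donor Angeli's salt, each with and without cysteine. Require inhibition of Angeli's salt in every group, since success in diseased vessels does not validate healthy ones. Either a rightward shift or a lower maximal relaxation counts. Inhibition of both compounds supports HNO involvement but does not prove it.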